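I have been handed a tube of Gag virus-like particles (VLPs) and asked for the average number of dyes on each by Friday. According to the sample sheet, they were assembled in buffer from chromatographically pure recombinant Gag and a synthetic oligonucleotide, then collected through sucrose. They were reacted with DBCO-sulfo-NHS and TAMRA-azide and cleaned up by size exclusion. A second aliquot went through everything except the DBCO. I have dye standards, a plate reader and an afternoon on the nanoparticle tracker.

The usual approach is to divide dye molecules by particles, and its flaw is that the average cannot say which kind of particle holds the dye. That matters when Gag VLPs bud from cultured cells. Extracellular vesicles come through the sucrose with them and can take nearly all of an amine-directed label, leaving only a few percent of VLPs detectably stained. With such material, I would label matched mock vesicles and see whether they explained the signal before assigning any to VLPs.

These particles, though, were assembled in buffer from pure protein and an oligonucleotide. Nothing budded, and there is no source of vesicles. A mock transfection would represent nothing in this tube, so the ordinary calculation is the right one.

1. I will make a TAMRA standard curve in the sample buffer and read both aliquots in triplicate within its linear range. Closely packed dyes can quench each other, so I will check that dissociating a small portion does not raise its reading against matched standards. If it does, I will use dissociated readings.
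2. I will count intact particles in both aliquots by scattering, using the same tracker settings and independent dilutions in a buffer that keeps them assembled.
3. I will correct for dilution and express dye in moles per litre and particles as number per litre.
4. For each aliquot, I will multiply the dye concentration by 6.022 × 10²³ and divide by its own particle concentration. That allows for unequal recovery from the columns.
5. I will subtract the no-DBCO value from the labelled value to remove the contribution of dye that merely stuck or carried over.
6. I will propagate the replicate errors from the dye readings and the counts.

On Friday I can report that difference, with its uncertainty, as the mean number of dyes per VLP.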